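Things that end up in the same place tend to be counted as the same thing. Spin aggregated synuclein protein through a sucrose gradient, and its long fibrils sink to the bottom layer. But dense, non-fibrous clusters can sink there too. Call that layer fibrils, and you overestimate them. Any separation can mislead this way when position is the only evidence of identity.

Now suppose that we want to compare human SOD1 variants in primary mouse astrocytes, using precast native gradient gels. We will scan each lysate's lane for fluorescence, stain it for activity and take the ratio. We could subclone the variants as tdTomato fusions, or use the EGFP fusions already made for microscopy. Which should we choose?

Once again we would credit a whole zone to one occupant. The cleared patch is our bottom layer, the fusion is our fibril, and the possible lodger is the astrocytes' own SOD1, which is active but invisible in the scan. Its contribution could make a crippled variant look competent.

Choose tdTomato. With NSC-34 mouse cells on 7.5% Tris-glycine gels, the EGFP fusion, despite its extra mass, migrates too close to mouse SOD1 for reliable densitometry, and the tdTomato fusion separates adequately. Our gradient gels may behave differently, so first run untransfected astrocytes and an inactive G85R fusion. Quantify only if neither clears the stain at the fusion positions. Save the EGFP constructs for imaging and denaturing immunoblots.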